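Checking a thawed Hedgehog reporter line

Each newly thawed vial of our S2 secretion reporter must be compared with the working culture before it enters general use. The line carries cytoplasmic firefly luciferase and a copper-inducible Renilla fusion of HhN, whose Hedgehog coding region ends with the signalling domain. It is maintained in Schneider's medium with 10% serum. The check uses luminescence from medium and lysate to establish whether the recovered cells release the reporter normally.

Use ordinary complete medium. Extra cholesterol matters when fly cells overexpress full-length Hedgehog, because they make no sterols and serum may provide too little for the precursor's self-cleavage. This line makes HhN, which never undergoes that reaction. It needs neither supplementation nor a correction for precursor.

1. Let the thawed cells resume steady growth, because stressed cells give unrepresentative readings.
2. Seed both cultures at equal density in replicate wells, so that crowding does not differ. Include parental cells for background.
3. Induce in fresh medium with 100 µM copper sulfate for 36 hours. Changing the medium gives every well the same collection period.
4. Spin the collected medium and lyse the cells separately, because floating cells would inflate the secreted signal.
5. Read both luciferases. Low cellular firefly activity, or unusually high activity in the medium, warns of damaged cells.
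6. Subtract background, adjust for volume and calculate R = medium Renilla activity/lysate Renilla activity, which allows for differences in expression.
7. Accept the vial if R lies within the working culture's normal range.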